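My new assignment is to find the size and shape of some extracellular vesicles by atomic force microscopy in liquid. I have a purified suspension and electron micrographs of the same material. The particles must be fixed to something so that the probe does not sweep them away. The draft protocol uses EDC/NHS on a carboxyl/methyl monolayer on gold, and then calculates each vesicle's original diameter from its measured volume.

The support matters most here. Gold with EDC/NHS sounds gentle because it avoids a polycation, yet this monolayer can flatten vesicles and make them appear about half their size. If large ones burst or fail to stick, no volume calculation recovers them. I will start instead with mica treated with 0.01% poly-L-lysine and then 0.2% glutaraldehyde, for 30 minutes each with PBS rinses, which tends to hold more vesicles and keep them taller. Evidence for that preference is thin, so I will check my sizes against the micrographs and change surfaces if large particles are missing.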